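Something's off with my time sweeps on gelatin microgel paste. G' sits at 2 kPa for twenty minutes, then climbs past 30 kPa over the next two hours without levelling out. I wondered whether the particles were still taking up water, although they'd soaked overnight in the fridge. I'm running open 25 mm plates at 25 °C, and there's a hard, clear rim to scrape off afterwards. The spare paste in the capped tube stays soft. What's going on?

Your sample is almost certainly drying at the exposed edge. The hard, clear rim is dehydrated gelatin, and the capped paste stays soft because it can't lose water. Parallel plates weight the outer edge heavily in the torque, so even a thin crust can raise the apparent G' enormously. Further swelling is unlikely after an overnight soak.

For the next run, I'd change the following:

- Load fresh paste, trim it and immediately cover the entire edge with light mineral oil or low viscosity silicone oil.
- Add a solvent trap if you have one, and humidify it beforehand. A cover lined with wet tissue also helps, provided nothing touches the rotating parts.
- Bring the paste to 25 °C in its capped tube for a consistent time, say 30 minutes, then rest it for five to ten minutes after loading. Gelatin remembers its thermal history.
- Measure at about 1 Hz and 0.5% strain, after checking on a separate sample that this is within the linear region. Log the normal force too, since a growing pull on the plate can reveal shrinkage.

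One sealed run of the same length should settle it. If G' stays near 2 kPa and the edge remains soft, drying was responsible. A modest rise that slows with time can be real, because gelatin continues forming triple helices at 25 °C, particularly if it isn't chemically crosslinked. Paste coming from the fridge may instead soften a little at first.

If you still get a steep climb and a rim, look for a gap in the oil. If it climbs with a soft edge, compare it with freshly loaded paste kept capped at 25 °C for the same time, which will show whether the bulk is ageing.

Discard the rising portions of your existing sweeps. The initial 2 kPa is probably usable, but confirm it with the sealed run before reporting it.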